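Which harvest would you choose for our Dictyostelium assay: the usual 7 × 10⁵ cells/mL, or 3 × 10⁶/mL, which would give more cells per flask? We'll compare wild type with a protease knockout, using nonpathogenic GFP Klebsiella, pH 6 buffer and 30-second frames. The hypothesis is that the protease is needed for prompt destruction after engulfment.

Your first option gives a very rapid control, and that can matter. When the reference sits near one end of a scale, changes toward that end are squeezed out of view. Wild type at low density destroys Klebsiella in 3–5 minutes, so a search for acceleration calls for cultures at 2–5 × 10⁶/mL, where the half-life is nearer 17 minutes.

Your hypothesis points the other way. Losing a needed protease should prolong fluorescence, and there is ample room for that. A delay stands out well against a brisk control.

Harvest both lines at 7 × 10⁵/mL as usual. Film for two hours with wild type in every session, and compare Kaplan–Meier curves timed from engulfment, censoring bacteria that still glow when tracking ends.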